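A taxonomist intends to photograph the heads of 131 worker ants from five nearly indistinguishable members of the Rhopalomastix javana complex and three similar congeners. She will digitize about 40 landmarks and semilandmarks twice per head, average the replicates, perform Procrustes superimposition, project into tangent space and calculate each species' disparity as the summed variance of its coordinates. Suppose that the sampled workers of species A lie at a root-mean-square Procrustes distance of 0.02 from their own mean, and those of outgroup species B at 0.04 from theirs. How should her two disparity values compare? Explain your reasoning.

Summing the variances of all coordinates gives the mean squared distance of specimens from their mean shape. At Procrustes distances of a few hundredths, tangent projection preserves those distances almost exactly, so disparity is effectively the square of the root-mean-square distance.

A worker's head takes its final shape as the adult cuticle hardens. Through collection, preservation, drying and the wait under the camera, the rigid capsule changes little, so the shape of interest should still be present when photographed. The head can tilt on its mount, however, and landmarks can be misplaced. Averaging two digitizations halves the independent placement variance but leaves tilt untouched. Similar error in both species would make the biological contrast somewhat larger than the measured one, but it cannot change this calculation, because the stated distances already describe the sampled configurations.

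Unequal sample sizes matter only slightly. If variances use n − 1 as the divisor, each disparity is multiplied by n/(n − 1). With an average of roughly 16 workers per species, that adds about 7% to each and largely cancels in the ratio, unless one species has very few specimens.

Species A should therefore have a disparity of about 0.02² = 0.0004, and species B about 0.04² = 0.0016. B's disparity is about four times A's, although its workers lie only twice as far from their mean. Its outgroup status adds nothing, since each species is measured around its own mean.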